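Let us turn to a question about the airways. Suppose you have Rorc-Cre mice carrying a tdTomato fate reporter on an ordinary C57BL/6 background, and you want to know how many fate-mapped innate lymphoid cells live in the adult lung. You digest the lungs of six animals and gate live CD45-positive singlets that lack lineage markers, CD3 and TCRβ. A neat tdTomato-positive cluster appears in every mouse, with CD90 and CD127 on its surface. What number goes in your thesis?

The usual answer is the size of that cluster, and it can be two to five times too high. Remember that αβ T cells carry tdTomato too, and they vastly outnumber ILCs. Some turn down CD3 and their receptor together, slipping past both exclusions. They can fill roughly 40 to 80 percent of your gate. They also express CD90 and CD127, and they leak reproducibly, so a neat cluster proves nothing.

What those cells keep is CD5. So stain fresh lungs with CD5 added, preferably in its own channel, because dim cells get lost in a dump. Draw your old gate, display CD5, and place the boundary using a fluorescence-minus-one control and the T cells in that same tube. Keep only the negative cells. If the positive fraction is f, your corrected frequency is the apparent frequency times (1 − f).

Please measure f in every mouse, since my range rests on limited evidence and shifts with tissue and panel. Then put the CD5 plot in your thesis beside the number.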